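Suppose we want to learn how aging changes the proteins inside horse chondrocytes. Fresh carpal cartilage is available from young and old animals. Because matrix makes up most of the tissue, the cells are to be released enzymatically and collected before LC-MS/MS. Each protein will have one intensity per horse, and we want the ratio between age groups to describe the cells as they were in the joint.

Let a protein's abundance at dissection be P0. During isolation, a living cell makes it at rate s and degrades it with rate constant k. Treating both as constant gives, after time t:

P(t) = P0 × exp(−kt) + (s/k) × [1 − exp(−kt)].

We measure P(t) but want P0. Isolation alters s and k, shifting some proteins tenfold or more. Young and old cells may respond unequally, so the error need not cancel in their ratio.

Blocking translation removes the second term but leaves P0 × exp(−kt), so short-lived proteins disappear. Shortening t cannot protect those that turn over faster than cells can be released. We need both rates near zero before digestion starts, which means fixing the tissue. Crosslinking must also be light enough to allow recovery, which histological 4% paraformaldehyde may not be. The procedure follows.

1. Treat about 1.5 g of fresh fragments with 0.1% paraformaldehyde for 2 hours at 4°C, and wash in PBS.
2. Remove the matrix at 37°C using 0.1% pronase for 1 hour and then 0.1% type I collagenase overnight with agitation. Use high-glucose DMEM with 10% fetal bovine serum, 200 U/mL penicillin-streptomycin and 40 U/mL nystatin.
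3. Collect cells through a 100 µm strainer, pellet them (300 × g, 5 minutes), wash well in PBS, snap-freeze and keep at −80°C.
4. Solubilize in 5% SDS and 50 mM triethylammonium bicarbonate plus protease inhibitors and nuclease. Reduce, alkylate, acidify and trypsinize on S-Traps (1:10 by weight, 47°C, 2 hours). Roughly 7,000 proteins remain quantifiable by data-independent acquisition.

To test the reasoning, divide cartilage from several horses, fixing half before digestion and half after. Apply paired tests to log2 intensities, with thresholds of 1.5-fold and Benjamini-Hochberg adjusted P below 0.05. Prior fixation should keep BNIP3 and CDKN1C and limit HMOX1, NOS2 and MMP3. Failure suggests late fixation or oversized fragments.

The model omits cleavage of surface proteins by the added enzymes, and equivalence to undigested tissue is unproven. The result thus approximates P0.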